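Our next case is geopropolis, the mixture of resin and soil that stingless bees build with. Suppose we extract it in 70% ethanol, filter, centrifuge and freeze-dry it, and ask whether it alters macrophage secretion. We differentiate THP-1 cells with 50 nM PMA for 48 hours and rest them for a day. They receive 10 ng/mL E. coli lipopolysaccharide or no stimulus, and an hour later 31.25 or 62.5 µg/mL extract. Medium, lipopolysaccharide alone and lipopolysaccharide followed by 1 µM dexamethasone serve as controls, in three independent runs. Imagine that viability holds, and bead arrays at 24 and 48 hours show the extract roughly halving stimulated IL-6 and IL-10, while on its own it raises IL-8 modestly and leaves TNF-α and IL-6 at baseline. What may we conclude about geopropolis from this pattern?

Extraction in 70% ethanol comes from work on honeybee propolis, which is mostly resin and wax, and it assumes that the active material recovered is resin chemistry. Geopropolis also contains soil, with its minerals and bacteria. Filtration and centrifugation remove most particles but do not guarantee freedom from endotoxin, so could bacterial material explain your pattern?

Lipopolysaccharide extracts poorly into 70% ethanol, and your extract-only wells provide a useful check. Enough endotoxin to rival the 10 ng/mL stimulus should raise TNF-α and IL-6, yet both stay at baseline. An extract that merely halves stimulated IL-6 could hardly conceal such a dose completely. Endotoxin tolerance is also a poor explanation, because the cells meet the full stimulus an hour before the extract. A trace could contribute to the IL-8 rise, since this chemokine is very easily induced in THP-1 cells, but it would not plausibly halve the other responses.

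The method also assumes that the extract leaves the assay alone, whereas geopropolis can be rich in protein-binding tannins. They would have to hide half the cytokine to account for the result. In ordinary serum-containing medium, protein outweighs the whole extract by roughly a hundredfold, making that unlikely.

You may therefore conclude that this extract modulates secretion by THP-1 macrophages at non-toxic concentrations, roughly halving IL-6 and IL-10 release after stimulation has begun, without broadly activating unstimulated cells. I would call it immunomodulatory, since IL-10 is itself anti-inflammatory and falls too. Report the modest IL-8 rise as an effect of the whole extract, and test for endotoxin with a spike-recovery control if you want to assign it to resin compounds. The conclusion applies to this preparation and cell model, with the active constituents and mechanism still to be identified.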